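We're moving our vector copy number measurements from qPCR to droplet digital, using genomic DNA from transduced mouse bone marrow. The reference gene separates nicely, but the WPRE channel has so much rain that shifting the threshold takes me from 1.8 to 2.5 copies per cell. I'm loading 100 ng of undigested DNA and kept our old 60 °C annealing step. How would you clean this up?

I'd digest the DNA and load less of it first. Undigested genomic DNA partitions unevenly, and integrated copies sit in varied surroundings that can amplify less readily than your reference. Add about 5 units of HaeIII or MseI directly to each reaction, after checking that it cuts neither amplicon, and allow 10 minutes at room temperature before making droplets. Drop to 25 to 40 ng, since 100 ng at your copy number leaves only about a fifth of the droplets negative.

If rain remains, I'd work through these in order:

- The annealing temperature may not suit the droplet mix. Run a gradient from 55 to 63 °C and take the best WPRE separation that keeps the reference clean. Use 900 nM primers and 250 nM probe, as qPCR recipes often contain less.
- Amplification may be incomplete, because parts of WPRE are GC rich. Try 45 cycles with a two minute extension and a 2 °C per second ramp, denaturing at 96 °C for the first five cycles.
- Heme or extraction carryover may be inhibiting the less robust assay. If dilution helps much more than digestion, repurify the DNA.

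One plate should sort out most of this. Run digested and undigested DNA at 30 and 100 ng across the gradient, alongside untransduced marrow DNA and water. Rain in untransduced DNA points to nonspecific signal or contamination. Check the 2D plot too, because double positive droplets can sit lower through competition and look like rain in 1D.

Set the threshold using the untransduced control, and calculate copies per cell as twice the WPRE to reference ratio, assuming an autosomal reference. I'd be happy once reasonable threshold shifts move the result by less than 5 to 10%, ideally confirmed on a clone of known copy number. If WPRE still rains, switch to a 70 to 120 bp amplicon in a less GC rich stretch, or to a psi assay that is blank on mouse DNA.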